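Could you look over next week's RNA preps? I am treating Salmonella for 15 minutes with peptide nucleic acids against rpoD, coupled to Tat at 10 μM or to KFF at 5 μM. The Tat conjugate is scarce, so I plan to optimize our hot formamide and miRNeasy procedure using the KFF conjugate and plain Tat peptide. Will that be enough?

Spend some Tat-PNA on the pilot. Both substitutes can look fine, while the whole Tat conjugate leaves 23S and 16S conspicuously shifted after hot formamide, even with your columns.

Plan on lysozyme, which avoids this. Give RNAprotect-stabilized pellets 0.5 mg/mL in TE (pH 8.0) for 5 minutes on the bench, add 3.5 volumes of RLT, adjust to 60% ethanol, and load your usual miRNeasy columns.

Your strain may behave differently, so pilot every actual conjugate, including scrambled controls. Proceed once their rRNA bands match untreated ones on a denaturing gel.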